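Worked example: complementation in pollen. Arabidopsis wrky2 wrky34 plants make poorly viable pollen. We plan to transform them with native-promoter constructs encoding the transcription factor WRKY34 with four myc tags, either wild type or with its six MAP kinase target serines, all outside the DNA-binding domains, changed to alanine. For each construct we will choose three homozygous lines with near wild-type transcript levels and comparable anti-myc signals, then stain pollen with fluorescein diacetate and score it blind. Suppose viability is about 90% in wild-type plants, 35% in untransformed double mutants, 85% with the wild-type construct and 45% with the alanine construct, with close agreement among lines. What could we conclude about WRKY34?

The wild-type construct raises viability from 35% to 85%, close to the normal 90%, so the tagged protein works. The alanine construct recovers only 10 of those 50 points, or about a fifth of the rescue. Matched transcript and protein levels, with agreement among independent lines, make poor expression or insertion effects unlikely explanations.

Six substitutions could conceivably damage the protein and weaken DNA binding regardless of phosphorylation. To explain this result, however, that damage would have to remove most of its function while leaving its abundance unchanged. Serine to alanine is a small change, all six sites lie outside the independently folding DNA-binding domains, and MAP kinase sites usually occupy flexible regions with little structure to disrupt. Comparable anti-myc signals also argue against gross destabilisation. General damage is therefore unlikely, although a gel-shift comparison could test DNA binding directly.

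The reasonable conclusion is that WRKY34 supports pollen viability and needs one or more of these serines for most of that function, most likely because their phosphorylation by MAP kinases promotes its activity. The alanine protein appears to retain slight activity. The experiment does not identify which sites matter or which molecular step phosphorylation controls.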